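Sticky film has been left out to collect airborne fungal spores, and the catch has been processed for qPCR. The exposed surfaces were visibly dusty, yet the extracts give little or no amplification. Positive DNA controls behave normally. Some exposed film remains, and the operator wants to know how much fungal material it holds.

The usual preparation is to soak spores off with acetone or ethanol and extract the dried residue, but this can erase the entire signal. If you did that, switch to bead-beating the film itself. Fold a 3 × 1 cm piece loosely, beat it in 800 µL of lysis buffer and continue with purification. The adhesive must survive without clumping, as that of Microseal 'B' does. Expect roughly the yield of directly pipetted spores. Validation is limited, so confirm this by extracting equal spore doses with and without film.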